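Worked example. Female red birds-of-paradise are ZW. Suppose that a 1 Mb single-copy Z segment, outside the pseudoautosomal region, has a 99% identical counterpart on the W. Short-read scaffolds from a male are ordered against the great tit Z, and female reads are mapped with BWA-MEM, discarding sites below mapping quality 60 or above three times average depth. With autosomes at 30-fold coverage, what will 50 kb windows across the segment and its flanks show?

Let's start by counting copies. Two autosomal copies give 30-fold coverage, so each chromosome contributes about 15-fold. Our reference comes from a male and contains no W, so reads from the W counterpart have only the Z segment to align to. At 1% divergence, a 150-base read carries about 1.5 mismatches, which BWA-MEM readily accepts.

Could the mapping quality filter remove those reads? Mapping quality mainly reflects how much better the best placement is than the alternatives in the reference. With only one copy there, most W reads should still score 60. We will lose some around repeats and larger indels, but we would need to lose most of them to erase the signal. The combined 30-fold depth is also far below the ceiling of roughly 90-fold.

We might also ask whether two Z copies collapsed in the assembly could give the same doubling. In an unknown region they could, but here the segment is specified as single-copy. Male reads would distinguish the cases anyway, since a collapsed duplication would give twice the male's autosomal depth, whereas our segment gives normal depth. Ordering against the great tit could move scaffolds if the species differ by a rearrangement, which might split the block on our plot but would not change its depth.

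So we expect flanks at about 15-fold, stepping up to nearly 30-fold across roughly twenty consecutive 50 kb windows, with intermediate values where a window straddles a boundary. Each window holds thousands of reads, so sampling noise is tiny beside that step. If we call variants, the Z–W differences appear as heterozygous sites at about one per hundred bases, or up to roughly 500 per window, with balanced alleles. The hemizygous flanks show almost none.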